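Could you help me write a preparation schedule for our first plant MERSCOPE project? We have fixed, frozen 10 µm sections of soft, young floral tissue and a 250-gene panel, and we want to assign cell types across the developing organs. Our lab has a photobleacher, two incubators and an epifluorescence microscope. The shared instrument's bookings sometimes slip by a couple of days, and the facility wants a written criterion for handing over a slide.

Use this criterion: "Timed digestion is complete, autofluorescence is below its starting level, and stained nuclei are easy to distinguish." Leave out the customary requirement for transparency. Plant sections can remain visible, probably because their walls survive clearing, and still yield good transcript maps.

1. Save a baseline DAPI-channel image at 10× before hybridizing, along with the illumination settings.
2. Bleach under light in 70% ethanol for 3–8 hours. Reimage at those settings to see whether you need the longer end.
3. Hybridize, embed, and clear with proteinase K for one day at 47 °C.
4. Switch to clearing buffer lacking enzyme at 37 °C. This stage can last one to four days, which absorbs booking delays.
5. Reassess background on the morning of the run, adding a 3-hour bleach if it is high.
6. Apply DAPI and PolyT, verify the staining, and use the criterion above.

There is no established brightness threshold, so archive the images and compare them with your first decoded results. Support is limited to young wheat inflorescences, and thicker, woody or strongly pigmented samples need separate piloting.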